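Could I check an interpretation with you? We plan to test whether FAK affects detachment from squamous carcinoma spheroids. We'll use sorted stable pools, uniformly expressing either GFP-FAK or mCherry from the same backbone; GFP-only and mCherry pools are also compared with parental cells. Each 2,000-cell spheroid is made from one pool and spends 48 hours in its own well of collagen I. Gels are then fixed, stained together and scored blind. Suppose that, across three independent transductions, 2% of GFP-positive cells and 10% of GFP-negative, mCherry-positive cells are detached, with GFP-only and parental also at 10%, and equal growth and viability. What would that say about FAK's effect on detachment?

Because you are comparing green cells with red ones, the first thing to consider is whether colour could be a consequence of detachment. In a mixed spheroid scored only for GFP, a cell that lost its signal on leaving would be counted as a control, creating just this pattern. Your design closes that route. Each spheroid comes from one uniformly expressing pool in its own well, and the controls are positively marked with mCherry, so a fading GFP-FAK cell cannot join their tally. A fusion can be dimmer than free GFP, but you would have to overlook about four in five detached cells from a sorted pool to manufacture this gap.

Could the fluorophore, vector or sorting be responsible? With GFP-only, mCherry and parental cells all at 10%, none of those appears to shift detachment. An odd insertion site is similarly implausible across pools from three independent transductions, while staining together and scoring blind leave little room for handling bias.

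Fewer detached cells could also reflect slower division or death after leaving the spheroid. You start with equal cell numbers, allow equal time and find equal growth and viability, so neither is a reasonable explanation for a fivefold change in 48 hours. The direction may seem surprising given FAK's association with invasion, but it regulates both matrix adhesions and cell junctions, and extra FAK need not release more cells. Cells could even invade as connected strands while detaching less, which would be entirely compatible with your measurement.

I would take the result at face value, with good confidence: expressing GFP-FAK reduces detachment from these squamous carcinoma spheroids in collagen I about fivefold, from 10% to 2% at 48 hours. That supports increased FAK restraining detachment in this model, and the experiment as you have planned it is sufficient to say so.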